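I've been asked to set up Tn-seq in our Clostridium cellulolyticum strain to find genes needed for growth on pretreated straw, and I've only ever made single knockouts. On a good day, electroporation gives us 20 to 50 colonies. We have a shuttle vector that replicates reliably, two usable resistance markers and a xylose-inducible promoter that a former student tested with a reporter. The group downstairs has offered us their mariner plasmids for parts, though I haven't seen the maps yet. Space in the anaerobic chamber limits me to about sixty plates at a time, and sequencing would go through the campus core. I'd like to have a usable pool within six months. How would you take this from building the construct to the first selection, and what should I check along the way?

I'd put xylose-inducible mariner on your shuttle vector, so a few transformants can generate the whole library.

1. In month one, sequence the donated plasmids. Place one marker inside the transposon, with transposase and the second marker outside. Try hyperactive Himar1 C9 (Q131R plus E137K), but build the milder E137K-only version as a backup, since your strain may not tolerate leaky C9 expression. Agree on the junction sequencing method with the core before cloning.
2. In month two, retest the promoter on cellobiose with and without xylose, since your strain consumes the inducer. Transform, verify and promptly freeze about ten clones. Passage a few uninduced, under selection and beside the empty vector, for as long as library production will take. If C9 transformants fail to appear or decline, switch to E137K and reduce leak with a riboswitch.
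3. In month three, pilot induction times and measure plasmid loss without backbone selection. Map twenty insertions from cured colonies. Curing is the main risk, because retained plasmid confers resistance and straw xylose could restart transposition. If it's poor, add counterselection or use a less stable replicon.
4. In months four and five, induce independent cultures, cure and plate. Sixty plates at 500 colonies gives 30,000 per round, so do two rounds. Freeze single-use aliquots and sequence the pool, checking for dominant clones and vector reads.
5. In month six, grow at least three replicates each on straw and cellobiose for six to eight generations, starting with 100 or more cells per mutant. Keep a time zero sample.

Extract DNA from the whole slurry, because cells bind straw. Expect some secreted enzyme mutants to look healthy, since their neighbours feed them.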